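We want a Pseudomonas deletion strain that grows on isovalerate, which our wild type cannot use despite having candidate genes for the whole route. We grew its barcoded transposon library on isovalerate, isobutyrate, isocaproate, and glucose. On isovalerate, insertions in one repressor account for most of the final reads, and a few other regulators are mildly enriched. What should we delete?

Suppose growth follows the slower of two separately repressed steps: rate ≈ min(a, b). Disrupting one repressor raises a, leaving growth limited by leaky b. Against a motionless pool, that trickle produces huge enrichment. Disrupting the other raises b but leaves a tiny, producing little enrichment. Only removing both gives fast growth, and no single-insertion mutant does that.

So choose a mild hit that scores strongly on the related acids, stays neutral on glucose, and borders negatively scoring catabolic genes. Delete it, the winner, and both in the first round. This model is unconfirmed, so compare all three with the wild type.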